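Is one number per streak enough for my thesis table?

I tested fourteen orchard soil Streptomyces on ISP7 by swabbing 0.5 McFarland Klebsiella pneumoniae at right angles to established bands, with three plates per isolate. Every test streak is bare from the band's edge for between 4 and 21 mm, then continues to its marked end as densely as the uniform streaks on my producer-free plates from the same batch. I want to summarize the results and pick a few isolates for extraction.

Yes, measure the ordinary clear gap and use it as your score.

That number becomes misleading when an indicator grows near the producer but is thinned or missing farther away, which can happen with Klebsiella and Streptomyces on ISP7. A ruler stopped at the first growth then leaves out some or all of the inhibition. You describe a single bare zone starting at each band, followed by growth that matches the controls all the way to the end. The gap therefore captures all the visible inhibition on your plates.

Here is how to build the table.

1. Lay a ruler or calipers along the middle of the indicator streak. Start at the edge of the Streptomyces growth, since starting at the band's center would favor isolates that spread widely.
2. Read the distance to the beginning of indicator growth, to the nearest millimeter. Use the same lighting and boundary rule throughout.
3. Enter all three plate readings for each isolate. Add them and divide by three for the mean, and give the range or standard deviation beside it.
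4. Sort by mean gap and take the isolates with consistently large gaps forward for extraction. Treat differences comparable to your plate-to-plate scatter as ties.
5. State the medium, indicator strain, inoculum density, temperature and incubation times in the legend. Add that growth beyond each gap matched the producer-free controls, so readers can see why one distance describes each streak.

Label the column as inhibition distance in millimeters. It reflects how much compound is made and how well it diffuses, as well as the indicator's susceptibility, so it does not directly measure potency. All fourteen isolates are active under your conditions, and you can choose among them using the plates you already have.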